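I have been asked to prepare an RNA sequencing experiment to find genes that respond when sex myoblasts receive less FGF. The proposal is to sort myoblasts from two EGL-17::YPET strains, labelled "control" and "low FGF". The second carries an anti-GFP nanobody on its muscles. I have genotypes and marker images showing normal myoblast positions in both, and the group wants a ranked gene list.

Expression differences will reflect FGF supply only if the muscles take ligand away from the myoblasts. This nanobody can miss EGL-17::YPET despite trapping other tagged ligands, so I could be sequencing two fully supplied populations.

I will use muscle-expressed EGL-15(5A), the ligand's receptor isoform, instead. Before sorting, I need to see ligand on muscle only with that sink, and less ligand in correctly positioned myoblasts than in stage-matched controls. Since only about half the cells should be displaced, I will treat the sample as a partially depleted mixture.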